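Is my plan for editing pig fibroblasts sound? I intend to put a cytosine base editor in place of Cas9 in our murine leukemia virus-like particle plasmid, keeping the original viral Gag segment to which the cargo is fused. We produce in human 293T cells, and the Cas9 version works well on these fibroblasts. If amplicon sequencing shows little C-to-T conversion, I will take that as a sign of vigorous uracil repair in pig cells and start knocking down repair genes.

That plan skips a check. Success with Cas9 doesn't tell you how much base editor you deliver.

Native Gag coding sequence can limit the supply of a fused editor. For AncBE4max made in Gesicle 293T cells, human-codon-optimizing Gag roughly doubles editor content and improves editing in cultured human and mouse cells. With your construct, producers and pig cells, treat a shortage as a risk to test.

Since you're cloning anyway, build native and recoded versions of the fusion, leaving the Gag-Pol helper alone. Produce both alongside Cas9 particles, then blot for p30 capsid protein and for cargo, using an antibody against a shared tag or Cas9 region.

Low p30 means production needs fixing. Low editor per p30 makes the recoded version your first thing to try. Compare it with the native one using independent preparations, several sites and nonsaturating doses.

If content is similar, deliver editor and guide by plasmid or mRNA. Good editing there points to release, guide loading, dose or exposure time. Hold off on the knockdowns unless editing stays poor despite confirmed expression and a suitable guide.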